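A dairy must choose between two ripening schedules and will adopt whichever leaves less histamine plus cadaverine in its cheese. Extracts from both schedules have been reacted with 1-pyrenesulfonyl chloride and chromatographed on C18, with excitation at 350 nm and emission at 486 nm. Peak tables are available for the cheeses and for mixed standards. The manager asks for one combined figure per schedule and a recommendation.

Assigning one peak to each amine could rank the schedules backwards. Cadaverine forms one fluorescent product, whereas doubly labelled histamine can form three, two eluting early and one just after cadaverine.

Let H be the histamine concentration, k its total response factor and fᵢ each peak's share of its signal. Then Aᵢ = fᵢkH. Calibrating on one peak returns H × fᵢ(sample)/fᵢ(standard), which is correct only if that share holds steady. Because the shares total one, adding the areas removes them:

H = (A₁ + A₂ + A₃)/k.

Here k is the slope of the standards' summed areas. If the third peak merges with cadaverine, whose true response factor is c, cadaverine is also overstated by A₃/c.

Evidence for the three-peak pattern is slim, so establish the terms yourself. Inject histamine alone, compare the entire run with a reagent blank, and count the excimer-emitting peaks that scale with concentration. Separate the last from cadaverine to a resolution of at least 1.5.

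Cheese may change k and c unequally. If spiked samples show different slopes from standards, make additions before extraction and take each concentration as intercept divided by slope. Only then combine the amines and rank the schedules.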